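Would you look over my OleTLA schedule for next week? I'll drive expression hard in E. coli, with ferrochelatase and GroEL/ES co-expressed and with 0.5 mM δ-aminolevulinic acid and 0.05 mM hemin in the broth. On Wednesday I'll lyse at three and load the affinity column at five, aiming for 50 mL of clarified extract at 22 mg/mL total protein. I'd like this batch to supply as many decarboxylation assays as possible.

What catches my eye is that all your hemin goes into the broth and none into the extract. Even with your additives and helper proteins, OleTLA purified right after lysis carries heme in only about one molecule out of two. A night with hemin before the column brings that to around three out of four. You recover about 1.5-fold more heme-bound enzyme, and the preparation is active.

Keep the culture conditions. On Wednesday, measure total protein in the clarified extract and add hemin at 0.02 mg per mg. If you hit your target of 1,100 mg, use 22 mg. You could try adding it slowly from a fresh stock in dilute NaOH, confirming the pH, and rotating the foil-wrapped tube at 4 °C.

After 16 hours, centrifuge, purify and desalt. Determine the molar ratio of heme to enzyme, along with activity per heme, since the ratio includes any heme stuck in the wrong place. Skip any second treatment of the purified stock, which leaves bound heme unchanged.

Start the incubation at five on Wednesday and move the column to nine on Thursday morning.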